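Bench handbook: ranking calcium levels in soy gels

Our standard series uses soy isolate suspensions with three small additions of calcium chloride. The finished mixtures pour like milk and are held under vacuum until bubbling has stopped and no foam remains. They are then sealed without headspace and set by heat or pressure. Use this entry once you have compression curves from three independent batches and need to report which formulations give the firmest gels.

Comparing mean hardness is the usual first choice, and it is right here. Air distorts that comparison when calcium or acid gels a suspension before degassing, leaving bubbles that heat enlarges and pressure shrinks. These mixtures stay fluid during thorough degassing, so their air escapes.

1. Take the first compression peak from equally sized cores, because force depends on dimensions.
2. Average within each batch, because batches are the independent replicates.
3. Rank calcium levels within each process, giving confidence intervals to show uncertainty. Read lower hardness as a softer gel material.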